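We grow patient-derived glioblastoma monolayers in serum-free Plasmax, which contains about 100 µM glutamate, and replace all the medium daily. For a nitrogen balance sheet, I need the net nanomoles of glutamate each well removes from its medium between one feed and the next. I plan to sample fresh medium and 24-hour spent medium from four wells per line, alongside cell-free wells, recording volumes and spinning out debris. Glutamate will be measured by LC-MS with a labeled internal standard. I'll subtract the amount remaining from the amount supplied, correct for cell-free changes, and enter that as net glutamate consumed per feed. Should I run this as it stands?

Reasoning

The quantity needed is the net amount removed between feeds, so I am checking whether two endpoints can misrepresent it. Glioblastoma cells can export glutamate in exchange for cystine while also taking it up, and they can make it from glutamine. That would complicate a measurement of gross uptake, but the balance sheet asks for uptake minus release, which is exactly what the subtraction gives. A line that releases more than it takes up will simply have a negative entry.

At 100 µM, each milliliter supplies only about 100 nanomoles, so an avid line might exhaust it before 24 hours. That would spoil an estimate of hourly rate or uptake capacity. The amount removed per feed would still be correct, however early the glutamate disappeared, and the sampling interval matches the real feeding schedule.

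Evaporation is handled by recording volumes and working in amounts. Chemical changes in the medium are covered by the cell-free wells, and there are no serum enzymes to add background conversion. Spinning removes cells and debris that could contaminate the extract, while the labeled standard corrects for differences in ion suppression between fresh and spent medium. Measuring the fresh medium also avoids relying on its nominal concentration. Four wells per line should give a reasonable estimate of the variation between wells.

I am confident that this design measures the stated quantity. I would run it as it stands and enter the result as net nanomoles of glutamate consumed per well per feed.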